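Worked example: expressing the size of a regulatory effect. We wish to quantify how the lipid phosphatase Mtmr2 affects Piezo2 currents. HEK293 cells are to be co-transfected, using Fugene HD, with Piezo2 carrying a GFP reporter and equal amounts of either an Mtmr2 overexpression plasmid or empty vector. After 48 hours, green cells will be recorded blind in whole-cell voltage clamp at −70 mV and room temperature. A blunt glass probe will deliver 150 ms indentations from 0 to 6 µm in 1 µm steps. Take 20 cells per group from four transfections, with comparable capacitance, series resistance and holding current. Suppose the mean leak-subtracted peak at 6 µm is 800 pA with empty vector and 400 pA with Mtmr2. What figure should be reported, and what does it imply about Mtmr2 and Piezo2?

The ratio of the mean currents is 400/800, or 0.5. Because capacitance is comparable, expressing the currents as densities should give about the same ratio.

One concern is that excess phosphatase could make cells unhealthy and depress currents generally. Sickness severe enough to halve a current would usually also show as leakier or shrunken cells, yet holding current and capacitance are comparable, as is recording access. General deterioration is therefore an unlikely explanation, although these data do not say whether Mtmr2 also regulates other channels.

Recording artefacts are also too small. With an illustrative 5 MΩ of uncompensated series resistance, the voltage errors would be about 4 and 2 mV against a driving force near 70 mV, slightly understating the difference. Endogenous indentation-evoked currents in HEK293 cells are usually tens of picoamperes at most and would likewise shift the ratio only a little.

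The figure to report is a 50% reduction in mean peak mechanically activated current at 6 µm and −70 mV, from 800 to 400 pA, with 20 cells per group from four transfections and a confidence interval calculated from the recordings. It implies that overexpressed Mtmr2 negatively regulates Piezo2-mediated currents in these cells. The figure alone does not distinguish fewer surface channels from reduced mechanical sensitivity, or establish direct interaction. The full indentation curves would help reveal a threshold shift, and a catalytically inactive Mtmr2 would test whether phosphatase activity is required.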